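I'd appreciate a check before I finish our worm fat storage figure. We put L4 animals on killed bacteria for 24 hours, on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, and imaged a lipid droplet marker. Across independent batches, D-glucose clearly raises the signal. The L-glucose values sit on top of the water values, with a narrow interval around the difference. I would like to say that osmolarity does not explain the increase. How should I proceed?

Go ahead with that statement, using the groups you already have. L-glucose causes trouble as an osmotic control when it produces a response, because that response could come from either osmolarity or properties it shares with D-glucose. Separating those requires sorbitol. Your L-glucose worms received the same concentration of added solute and stayed at baseline, so there is no shared response to separate.

Plot all three groups with the batch means visible. Report D-glucose minus water as the total effect and D-glucose minus L-glucose as the direct comparison with your control, each with a confidence interval based on independent batches. Also give L-glucose minus water, since its narrow interval is what shows that any effect of added solute is small. Mention that the food was killed, which addresses bacterial metabolism of the sugar.

You can write that the increase is specific to D-glucose and is unlikely to be osmotic. It probably requires metabolism or stereospecific recognition, although these data do not choose between them. Limit the claim to this marker and exposure.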